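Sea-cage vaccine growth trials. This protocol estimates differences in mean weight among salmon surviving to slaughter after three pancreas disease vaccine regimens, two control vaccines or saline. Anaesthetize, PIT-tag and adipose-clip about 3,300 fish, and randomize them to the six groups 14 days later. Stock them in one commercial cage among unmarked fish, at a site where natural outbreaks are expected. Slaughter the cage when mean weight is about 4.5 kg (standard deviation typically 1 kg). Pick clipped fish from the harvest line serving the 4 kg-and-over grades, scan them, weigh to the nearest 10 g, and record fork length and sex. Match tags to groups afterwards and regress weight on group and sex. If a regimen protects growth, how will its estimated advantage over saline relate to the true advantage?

Grading sorts fish by weight, so this line carries only survivors weighing at least 4 kg. With a mean of 4.5 kg and a standard deviation of 1 kg, roughly 30% never reach it.

The clip itself should not favour any group, since all carry the same mark and tags are matched afterwards. Recovery will still differ, because slower-growing groups lose more fish below the cutoff, which raises their observed means further. Assuming roughly normal weights, true means of 4.3 kg for saline and 4.7 kg for a vaccine would exclude about 38% and 24% of fish. The recovered fish would average about 4.9 and 5.1 kg, shrinking a 0.4 kg advantage to about 0.2 kg. Neither randomization nor adjusting for sex repairs this.

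**The estimate will understate the true advantage, by roughly half.** Collect clipped fish before grading or from every grade, including downgrades. If harvest is already over, truncated regression offers a correction, but it depends on the assumed weight distribution.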